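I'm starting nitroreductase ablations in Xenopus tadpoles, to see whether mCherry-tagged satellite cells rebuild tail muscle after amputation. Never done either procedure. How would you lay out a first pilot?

I would get ablation and amputation working separately, then combine them. Assuming Xenopus laevis, use tadpoles at about stages 49 to 52, avoiding stages 45 to 47, when tails often fail to regenerate. Check that your line carries nitroreductase as well as mCherry, and that the red cells stain for Pax7.

For ablation, try 0, 5 and 10 mM metronidazole for 24 and 48 hours, with about six animals per condition. Make it fresh daily in 0.1x MMR and keep the dishes dark. If the line uses NTR2.0, start at 0.1 to 1 mM. Choose the mildest treatment that removes most labelled cells while leaving swimming and feeding normal. Confirm the loss with Pax7 staining, because dead cells leave fluorescent debris.

Meanwhile, practise on spare siblings. Anaesthetise in about 0.02% buffered MS-222, remove the last third to half of the tail with one perpendicular scalpel cut, and let them recover in clean medium. Expect a good regenerate in about a week at 22 °C.

Then run transgenic and non-transgenic siblings, each with and without drug, at ten to twelve per group, plus a few ablated, uncut animals. Wash out for 24 to 48 hours before cutting. House them individually and image before amputation, a few hours afterwards, and on days 1, 3 and 7. Measure regenerate length, then fix and stain muscle with 12/101. Less muscle specifically in treated transgenics, despite reasonable tail outgrowth, would support a requirement for satellite cells. If the cells repopulate quickly, add a second drug pulse.

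Be careful about scoring red fibres as new muscle. In zebrafish larvae, injured fibres can briefly turn red, probably by absorbing mCherry released by ablated cells. Tadpoles may differ, so check your early image and exclude any fibres that redden within hours of the cut. Truly new fibres may also lose the signal as the satellite cell promoter switches off. To show directly that these cells build the muscle, follow up with permanent lineage labelling, such as inducible Cre.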